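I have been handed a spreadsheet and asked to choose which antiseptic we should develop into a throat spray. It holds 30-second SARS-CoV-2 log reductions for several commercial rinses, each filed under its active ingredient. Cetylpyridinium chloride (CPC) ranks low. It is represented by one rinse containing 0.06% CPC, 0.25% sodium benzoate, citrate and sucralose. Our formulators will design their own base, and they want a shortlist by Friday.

We are choosing a molecule for a new base, but this sheet ranks finished products. I could assume that the excipients are irrelevant because they kill no virus. That only rules out their adding activity, though. They can also take it away, and benzoate can leave CPC a couple of logs short of its unhindered performance. I might discard a good candidate because of someone else's preservative.

First, I will screen every ingredient list, especially for aromatic or hydrophobic anions paired with cationic actives. With mM = 10,000 × percent (w/v) / molecular weight, sodium benzoate comes to 2,500/144, or about 17 mM. CPC comes to 600/340, or about 1.8 mM. That is nearly a tenfold excess.

Second, and most important, I will ask the testing lab to run each candidate alone. For CPC, I also need benzoate and citrate added separately, the original rinse, and its vehicle if available. Concentration, pH, soil load and contact time must match across those arms.

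Third, I will specify prompt stopping on size-exclusion columns, with recovery and cytotoxicity checks, so that I know each sample's measurable range.

Fourth, I will calculate log10(control titer / treated titer) from identically processed controls. If an addition lowers this beyond replicate noise, I have an antagonist. If both arms hit the detection limit, I need shorter exposure or greater dilution.

Fifth, I will see whether the reconstructed mixture behaves like the rinse. If it does not, I will look for other interactions and check the actual CPC content.

I cannot simply add two logs to the spreadsheet. The evidence is thin, and benzoate may not explain this particular rinse.

On Friday I will keep CPC on the shortlist, mark its score as probably an underestimate, and ask the formulators to hold off on benzoate. The final ranking will await the direct tests. How long the spray acts in the throat will need clinical testing.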